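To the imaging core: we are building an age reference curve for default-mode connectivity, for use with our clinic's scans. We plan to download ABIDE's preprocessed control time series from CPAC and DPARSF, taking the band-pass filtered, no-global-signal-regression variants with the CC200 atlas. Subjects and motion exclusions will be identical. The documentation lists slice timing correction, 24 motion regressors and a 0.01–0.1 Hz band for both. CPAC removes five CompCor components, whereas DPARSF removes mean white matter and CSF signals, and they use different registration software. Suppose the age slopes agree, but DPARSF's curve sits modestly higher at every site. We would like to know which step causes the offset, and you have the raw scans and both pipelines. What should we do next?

Your two curves would come from the same people, with the same motion exclusions, and differ in the same direction at every site. That points to something systematic in processing. The obvious suspect is nuisance regression, because five CompCor components can remove more shared fluctuation than two tissue means, leaving CPAC's correlations lower. The obvious experiment is to swap that step.

Imagine that we did the swap properly and still named the wrong cause. Registration could be responsible, since it changes which voxels enter each parcel. However, CC200 parcels are large, and I would expect alignment effects to vary more with site and age. Head motion is identical going in, and both pipelines model it similarly. Mismatched parcel labels would probably produce a more erratic disagreement than a modest, steady offset.

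A likelier way to be fooled is that we would be testing the pipelines as documented, while your offset came from files produced years ago. Software versions, defaults and the steps actually executed may differ from the description. Filtering matters especially, because a series that retains high-frequency noise will generally give weaker correlations. An ineffective filter, or noise reintroduced by regression after filtering, could therefore imitate the CompCor effect at every site. Our swap might then move the curve in the expected direction without explaining your downloads.

I have no evidence that this happened. Still, the matching settings are so far only statements in the documentation, and the time series themselves can test the filtering claim in minutes, before we spend days reprocessing.

First, compare the power spectra of both downloads, using each site's repetition time, and confirm that both fall away outside 0.01–0.1 Hz. Any mismatch there becomes the step to test. Otherwise, we should take about forty subjects across sites and ages, confirm that unchanged reruns reproduce their offset, and then replace CompCor with mean white matter and CSF signals in CPAC, holding everything else fixed. The fraction of the gap that closes measures that step's contribution. I think nuisance regression is more likely than not the main cause, but would attribute nothing until then.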